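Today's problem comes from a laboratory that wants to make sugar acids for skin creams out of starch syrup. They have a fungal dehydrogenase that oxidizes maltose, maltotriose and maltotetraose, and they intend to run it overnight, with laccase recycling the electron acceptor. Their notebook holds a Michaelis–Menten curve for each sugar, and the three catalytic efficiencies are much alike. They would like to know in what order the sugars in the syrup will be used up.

You will want to say that each rate is proportional to kcat/KM times concentration, so all three sugars decline in step. That is only a hypothesis. A dehydrogenase can handle sugars alike when they are separate and still take the longest first when they share a flask. The evidence is limited to one AA3_1 enzyme and chains of two to four residues, it is mostly semi-quantitative, and the cause is unknown. So you must watch this enzyme work on a mixture, under the conditions of the overnight process.

Set up triplicates of each sugar alone and of all three together. Begin with 5 mM of each in 10 mM ammonium acetate, with 0.2 mM benzoquinone if that is your intended acceptor. Add about 1 mU of dehydrogenase per micromole of sugar and a threefold excess of laccase activity. The mixture has three times the reducing ends, so triple both enzymes.

Sample at 1, 3, 7 and 24 hours, moving those times after a pilot. You have to catch the reaction partway, because a finished reaction cannot tell you what went first.

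Measure every sugar and acid by hydrophilic interaction chromatography with evaporative light scattering detection, giving each its own quadratic calibration. Make acid standards by complete oxidation with an oligosaccharide oxidase and catalase. You can screen by negative-mode electrospray with ammonium chloride, where each deprotonated acid lies 20 m/z below its sugar's chloride adduct. Take product/(product + substrate) from peak heights, but calibrate against chromatography, since it can read substantially high.

Now turn the fractional conversions, f, into selectivity, ln(1 − fA)/ln(1 − fB), and compare that with the kcat/KM ratio, allowing for error in both. Simple competition keeps it constant, so if it drifts, try adding the product acids. Finally, confirm that sugar plus acid holds steady at each chain length, because a stray hydrolase also makes long chains disappear.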